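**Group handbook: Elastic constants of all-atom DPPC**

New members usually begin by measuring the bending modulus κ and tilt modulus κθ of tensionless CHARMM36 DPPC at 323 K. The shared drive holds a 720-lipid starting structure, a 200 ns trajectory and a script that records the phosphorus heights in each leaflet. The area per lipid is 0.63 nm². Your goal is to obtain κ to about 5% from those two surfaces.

Files like these come from backmapping a MARTINI patch, so they inherit a size chosen for another model.

1. **Set the window for CHARMM36.** Its leaflets decouple at qd ≈ 0.82 nm⁻¹, roughly 25% below MARTINI's 1.1. Keep q < 0.9qd, or 0.74 nm⁻¹.
2. **Count distinct nonzero magnitudes.** Use q = (2π/L)√(i² + j²), with integer indices and L = √(0.63N/2) nm for N lipids. Three parameters need at least four magnitudes. The stored patch has two, however long it runs.
3. **Rebuild with at least 1,800 lipids.** This supplies four, with a borderline fifth. Even rough work needs 1,500.
4. **Budget a microsecond or more.** Long waves relax slowly, so several hundred nanoseconds will probably miss 5%.
5. **Fit qd alongside both moduli.** Apply L²q⁴Re⟨h₊h₋*⟩/kT = (1/κ + q²/κθ)[1 − (q/qd)⁴], where h₊ and h₋ are the surfaces' Fourier amplitudes. Then repeat the count, because these recommended sizes rest on limited evidence.
6. **Estimate errors.** Compare equal-magnitude wavevectors and shift the cutoff, since κθ and qd can compensate for each other.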